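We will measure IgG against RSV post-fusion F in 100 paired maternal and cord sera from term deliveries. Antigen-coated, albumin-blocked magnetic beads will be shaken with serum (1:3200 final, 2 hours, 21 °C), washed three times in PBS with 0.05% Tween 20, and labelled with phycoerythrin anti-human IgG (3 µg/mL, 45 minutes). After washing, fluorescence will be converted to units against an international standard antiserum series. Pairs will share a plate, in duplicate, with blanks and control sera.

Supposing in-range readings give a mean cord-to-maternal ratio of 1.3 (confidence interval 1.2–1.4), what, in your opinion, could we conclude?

You could conclude that, in these term deliveries, cord serum contains on average about 30% more IgG against post-fusion F than the paired maternal serum, with an excess of roughly 20–40% compatible with the data. The interval lies clearly above 1, and the result fits active placental transport of IgG by the neonatal Fc receptor, which commonly brings cord concentrations above maternal ones by term.

Maternal and cord sera differ in composition, so it is reasonable to ask whether something other than specific IgG could shift their signals unequally. Maternal serum has more lipid, IgA and IgM, for example. To produce this ratio by itself, interference would have to suppress maternal readings by nearly a quarter, or raise cord readings by 30%, on average across 100 pairs. That is implausible at 1:3200, where serum makes up only about 0.03% of the incubation and contributes roughly 20 µg/mL of total protein. The beads are blocked, and unbound material is washed away before the IgG-specific label is added. Competing IgA or IgM would have to occupy a substantial share of the antigen, which is unlikely with such dilute serum and readings below saturation.

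The design also supports the comparison well. Keeping each pair on one plate largely cancels plate variation, duplicates limit pipetting noise, and conversion through the standard curve makes the ratio one of antibody concentrations. I would report the result as efficient transplacental transfer of this antibody.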